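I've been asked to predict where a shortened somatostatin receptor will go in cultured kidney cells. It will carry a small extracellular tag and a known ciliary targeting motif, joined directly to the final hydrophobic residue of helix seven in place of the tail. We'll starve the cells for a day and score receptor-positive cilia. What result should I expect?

The cut is meant to remove sorting information, but it runs right against a part that must keep working. An intervention can disable a second function, whose failure then passes for the effect under study. I'm reminded of marrow replacement in mice lacking the enzyme iNOS. After irradiation their lymph nodes can fail to collect lymphocytes, possibly because vessels dilate poorly, and this resembles weak cell division.

Here the second function would be seating the helix. Lysines and arginines just inside the membrane probably help, and this junction discards any that are there. I suspect we'll see empty cilia and receptor held in the endoplasmic reticulum (ER), inviting us to call the motif insufficient. The evidence comes from rhodopsin alone, so I need a check.

I'll find the first native basic residue beyond the helix and request four constructs: bare, residue only, motif only and both. I'll score cilia and test ER exit by endoglycosidase H resistance. Rescue only with both, even partial, would suggest that the flush cut masked a working motif. Until then, retention can't show that the rest of the tail is needed.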